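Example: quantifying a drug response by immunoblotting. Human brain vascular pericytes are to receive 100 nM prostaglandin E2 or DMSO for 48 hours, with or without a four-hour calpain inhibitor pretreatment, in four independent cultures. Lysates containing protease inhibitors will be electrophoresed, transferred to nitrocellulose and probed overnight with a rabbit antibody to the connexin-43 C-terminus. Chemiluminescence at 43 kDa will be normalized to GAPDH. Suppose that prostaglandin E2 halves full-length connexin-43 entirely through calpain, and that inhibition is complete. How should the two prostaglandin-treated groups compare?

If this blot misled you despite even GAPDH and well-behaved vehicle lanes, I'd first trace the error back to what the antibody sees. Calpain can cleave the connexin-43 tail, removing the epitope while leaving a membrane-embedded remnant. You could then mistake clipping for loss of the entire protein. However, you are asking about full-length connexin-43, and a clipped molecule should drop out of that measurement. Even if cleavage explains every bit of the signal loss, the comparison holds. You would need an antibody to another region only to establish what happens to the remainder.

I'd next consider cleavage after lysis, since some protease cocktails inhibit calpain poorly. That could favour the pretreated samples, but it would have to destroy a substantial share of the protein during handling. Calpain needs calcium, so this is unlikely with cold, prompt lysis in a chelator-containing buffer. The inhibitor wearing off over 48 hours is excluded by your assumption of complete inhibition.

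You should therefore see about twice as much GAPDH-normalized full-length connexin-43 with prostaglandin E2 plus inhibitor as with prostaglandin E2 alone. With DMSO set to 1, expect about 0.5 for prostaglandin alone and about 1 with the inhibitor. If calpain also contributes to basal turnover, both inhibitor groups may sit somewhat higher, but they should match each other, showing complete rescue.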